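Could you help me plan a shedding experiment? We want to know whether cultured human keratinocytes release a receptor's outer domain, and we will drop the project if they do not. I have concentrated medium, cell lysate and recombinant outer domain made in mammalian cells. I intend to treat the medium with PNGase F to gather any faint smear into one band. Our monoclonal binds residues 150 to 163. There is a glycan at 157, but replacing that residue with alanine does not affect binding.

The usual first move would be to digest all the medium and read an absent band as no shedding. Here that could end the project for the wrong reason. PNGase F puts aspartate at 157, and tolerance of neutral alanine does not establish tolerance of a negative charge inside the epitope. Such loss of detection is only thinly documented, so find out with your recombinant protein before committing the medium.

1. Prepare equal mock, EndoH and PNGase F digests of it.
2. Confirm recovery and mobility on a stained gel, including a lane of enzyme alone.
3. Blot with your monoclonal and, separately, an outer-domain antibody that binds away from glycans. A cytoplasmic-tail antibody would miss the shed fragment.
4. If only your monoclonal loses the PNGase F band, switch antibodies for digested medium. Untreated or EndoH-treated medium keeps asparagine 157 and may still suit the original.
5. Carry medium spiked with a little recombinant protein through the whole procedure.

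Count a blank sample as evidence against shedding only when that identically treated spike is visible.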